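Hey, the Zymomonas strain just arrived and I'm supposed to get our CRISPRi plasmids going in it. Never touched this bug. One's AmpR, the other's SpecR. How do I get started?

Start with the SpecR plasmid. Zymomonas mobilis is naturally quite resistant to ampicillin, so the other will probably need its marker swapped for chloramphenicol or tetracycline resistance. Check the backbones too: you want a pBBR1 or native Zymomonas replicon, as pUC alone won't do. If these are Mobile-CRISPRi plasmids, the AmpR one may simply be the Tn7 transposase helper, which needs no selection in Zymomonas.

Grow it at 30 °C without shaking in rich medium (20 g/l glucose, 10 g/l yeast extract and 2 g/l monobasic potassium phosphate). Keep caps loose because it makes lots of CO2, and freeze stocks in 20% glycerol straight away. Spot the wild type on 50, 100, 200 and 400 µg/ml spectinomycin; 100 to 200 usually works.

I'd deliver by conjugation from a DAP auxotroph such as WM6026. Mix washed donor and recipient equally, including the helper donor for Tn7, and spot on rich agar with 0.3 mM DAP overnight at 30 °C. Plate dilutions on spectinomycin without DAP, allow two to four days, then restreak and check by PCR.

Electroporation also works for replicating plasmids, but restriction hurts efficiency, so use about 1 µg of DNA from a dam/dcm-negative strain and allow at least three hours of recovery.

Before trying real targets, titrate the inducer (0 to 1 mM if IPTG) with a non-targeting guide and one against an essential gene, which reveals both leakiness and knockdown.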